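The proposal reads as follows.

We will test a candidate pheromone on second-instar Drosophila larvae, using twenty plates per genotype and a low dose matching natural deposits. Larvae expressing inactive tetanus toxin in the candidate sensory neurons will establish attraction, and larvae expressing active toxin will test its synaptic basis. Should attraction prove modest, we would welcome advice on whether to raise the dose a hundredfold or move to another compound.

The reviewer replies that both fallbacks trust a baseline which has itself been altered. When the alteration pushes the same way as the treatment, little room remains for an effect to appear. Mouse geneticists meet this with an Atf4 allele whose inserted DNA, meant to be silent until the gene is deleted, already abolishes the protein in controls.

Your inactive-toxin larvae could likewise start out impaired. You might abandon a real pheromone, or escalate to doses at which even neutral compounds attract.

Expressing inactive toxin can weaken attraction to somewhere between non-expressing and silenced levels, possibly through indirect toxicity. Before changing the stimulus, repeat the original dose with matched larvae expressing neither toxin, alongside both existing groups. Use these animals to define normal attraction and to run any dose-response curve. Until then, state that normal attraction is unmeasured and may exceed the inactive-toxin score.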